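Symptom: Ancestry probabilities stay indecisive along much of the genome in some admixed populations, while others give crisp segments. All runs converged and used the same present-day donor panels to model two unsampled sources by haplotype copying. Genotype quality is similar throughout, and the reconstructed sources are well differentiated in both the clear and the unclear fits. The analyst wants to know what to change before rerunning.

Rank the fits by donor contrast, Rst, and seek better panels for unclear fits that rank low. With u and v denoting a panel's Fst to the two reconstructed sources, Rst is the average of (u − v)² / (0.5 × [u + v]) over panels. Source divergence alone offers little reassurance, since the model needs donors that favour one source over the other. If an unclear fit has high Rst, consider old admixture or very little minor ancestry. This indicator is rough, lightly tested and has no fixed threshold, so check the diagnosis by refitting with different donors.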